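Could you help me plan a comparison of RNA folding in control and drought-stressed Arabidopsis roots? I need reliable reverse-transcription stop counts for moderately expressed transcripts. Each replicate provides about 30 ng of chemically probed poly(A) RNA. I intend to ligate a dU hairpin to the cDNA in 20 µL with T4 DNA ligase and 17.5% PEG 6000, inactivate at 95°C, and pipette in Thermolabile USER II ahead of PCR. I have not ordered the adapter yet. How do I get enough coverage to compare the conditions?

Coverage will depend on how many different cDNAs enter PCR, and the most valuable change is a cleanup between heating and digestion. In the heated ligation, USER II opens only around 10% of ligated product, even though it cuts free adapter almost fully in ligation buffer. After purification, expect about 85% cleavage for a loss of about 10%. The reason for the inhibition is unknown, and neither extra enzyme nor a longer incubation is an established remedy.

1. Order the adapter with dU in the paired stem, which is cleaved more efficiently than the loop.
2. Ligate and heat as planned, cool, and add 30 µL water.
3. Purify on a silica column that holds short single strands, such as RNA Clean & Concentrator, eluting in 16 µL water.
4. Mix in 2 µL of 10× CutSmart and 2 µL of USER II at 1 U/µL. Hold at 37°C for 15 minutes.
5. Repeat the column to clear most of the cut adapter fragments, which could otherwise pair with primers. No gel purification is needed at this stage.
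6. Titrate PCR cycles afresh, since the larger template pool will overamplify sooner.
7. Sequence, check library complexity for each replicate, and compare stop profiles only for transcripts well covered in both conditions.

Before using root samples, rehearse steps 2 to 4, including the heating, with a cDNA mimic of known length. Load equal amounts with and without enzyme on a denaturing gel and quantify the intact ligated band. The cleaved fraction is 1 − (treated intensity / untreated intensity).

Measure column recovery separately with a product-sized oligonucleotide, because the expected values come from picomole amounts and your samples may fare worse. Multiply cDNA amount, ligation efficiency, both recoveries and the cleaved fraction to estimate usable template. If the columns perform well, about 70% of ligated molecules should be available. Should coverage still fall short, pool more roots per replicate, because additional cycles are unlikely to restore complexity.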